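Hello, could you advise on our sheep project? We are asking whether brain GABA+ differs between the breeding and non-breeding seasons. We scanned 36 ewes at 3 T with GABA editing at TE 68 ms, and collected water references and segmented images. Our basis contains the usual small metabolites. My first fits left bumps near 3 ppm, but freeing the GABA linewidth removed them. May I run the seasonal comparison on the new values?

Hold on to your first fits. Those bumps were probably macromolecules and a separate 3.2 ppm signal, and a wider GABA line may now include both, obscuring real differences among ewes.

Start by laying both averaged GABA components over your data. If the new one reaches across 3.2 ppm, return to the original, provided its baseline stays level. Next, compare their rank correlations with grey matter fraction, using water-referenced values before tissue correction. Better estimates should track it more closely. With only 36 ewes, and guidance borrowed from humans, give the shapes more weight.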